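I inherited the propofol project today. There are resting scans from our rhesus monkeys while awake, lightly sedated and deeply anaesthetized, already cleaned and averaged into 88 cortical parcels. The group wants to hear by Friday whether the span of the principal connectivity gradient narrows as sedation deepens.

I need a null to mean something, and on parcels this coarse the defaults can overlook real narrowing. Kernel and density are where my effort belongs; alpha barely matters and stays at 0.5. I'm committing now to cosine at 10% density as the headline analysis, accompanied by normalized angle at BrainSpace sparsities 0.9, 0.5 and 0.1. If any graph splits, I'll raise density throughout. I'll contrast depths within each configuration and tabulate every standardized effect. Cosine's advantage is only thinly supported, so I want consistent signs before Friday.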